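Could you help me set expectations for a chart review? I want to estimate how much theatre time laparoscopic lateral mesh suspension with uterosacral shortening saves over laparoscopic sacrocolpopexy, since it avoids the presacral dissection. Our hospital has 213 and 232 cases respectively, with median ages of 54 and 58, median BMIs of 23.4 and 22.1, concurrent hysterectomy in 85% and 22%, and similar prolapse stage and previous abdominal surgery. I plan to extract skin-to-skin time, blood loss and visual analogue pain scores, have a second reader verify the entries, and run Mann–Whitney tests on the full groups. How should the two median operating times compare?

I first need to ask what skin-to-skin time measures. It works as a comparison of techniques when everything else between incision and closure is much the same, as in two series of isolated repairs. These records lack that property, because 85% of lateral suspensions include a hysterectomy, against 22% of sacrocolpopexies. The median lateral suspension patient is therefore having two procedures, while the median sacrocolpopexy patient is not.

How much could that matter? As a rough estimate, hysterectomy with specimen removal and any cuff closure adds 30 to 60 minutes. Across a gap of 63 percentage points, that adds about 20 to 40 minutes to the lateral group's mean relative to the other, and the median could shift as much or more. Avoiding the presacral dissection might save roughly 15 to 40 minutes, with some given back to lateral tunnelling and uterosacral shortening. The imbalance is large enough to erase or reverse the saving. A second reader would confirm the times, and Mann–Whitney would compare them, but neither would separate these contributions.

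I also wonder about age and BMI. Four years and 1.3 BMI units, with both medians in the normal range, should account for a few minutes at most, especially with similar prolapse stage and surgical history. They don't change my expectation.

I would expect the full-group medians to be close, with lateral suspension quite possibly longer, even if the suspension itself is quicker. To estimate the saving, I would stratify by hysterectomy, comparing about 181 with 51 patients who had one and about 32 with 181 who did not. I would then use median regression adjusting for hysterectomy, other concurrent procedures, surgeon, age and BMI, and distinguish previous hysterectomy from uterine preservation. Blood loss and pain need the same treatment. Any real time advantage should emerge in those comparisons.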